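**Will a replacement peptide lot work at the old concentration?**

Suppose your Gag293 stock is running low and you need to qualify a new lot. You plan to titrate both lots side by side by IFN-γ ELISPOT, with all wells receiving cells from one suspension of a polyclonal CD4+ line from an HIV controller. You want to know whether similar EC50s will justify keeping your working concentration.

**Assessment.** They will, provided the plateaus also agree. Similar EC50s can conceal something when different polyclonal lines are being compared for avidity, as controller lines can go on responding to Gag293 at doses that leave treated patients' lines silent. Here both lots meet the same cell suspension. Whatever mix of avidities it contains contributes equally to both curves, and a change in active peptide content simply shifts the curve along the dose axis. EC50 measures that shift.

**Action.** Dissolve and dilute both lots in the same way, keeping the solvent concentration matched. Run replicate series on one plate, covering baseline to plateau, with solvent-only controls. Subtract background, fit a sigmoid for each lot, and divide the new EC50 by the old one.

**Decision.** If the ratio lies outside your assay's normal repeat variation, or the plateaus disagree, check peptide content and solubility and repeat the test. If both agree, accept the new lot at your existing working concentration.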